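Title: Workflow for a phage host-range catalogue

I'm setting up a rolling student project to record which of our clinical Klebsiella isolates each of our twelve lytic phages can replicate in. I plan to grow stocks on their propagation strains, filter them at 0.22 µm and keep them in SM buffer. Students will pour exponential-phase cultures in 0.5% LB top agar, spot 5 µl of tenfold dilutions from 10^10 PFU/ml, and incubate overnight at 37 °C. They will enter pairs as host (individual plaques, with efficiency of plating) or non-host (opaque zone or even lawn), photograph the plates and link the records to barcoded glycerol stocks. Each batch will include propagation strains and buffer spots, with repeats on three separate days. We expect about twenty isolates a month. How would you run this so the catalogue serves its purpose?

The catalogue is meant to record replication, so I ask what a phage does between landing on the lawn and being scored the next morning. If it adsorbs, multiplies and spreads fast enough, it makes a plaque. Separate plaques that follow the dilution series are therefore good evidence of a host. Filtration and storage in SM buffer concern me little, because the propagation strain in each batch will expose a failing stock.

Could killing be mistaken for replication? The strongest spot delivers about fifty million particles, enough to damage cells without producing progeny, and the lysate may also carry capsule depolymerase or bacteriocins. Those effects fade with dilution without resolving into plaques, so your positive criterion already protects against them.

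The negative criterion is less secure. An opaque zone may mean that depolymerase stripped the capsule or that infection aborted, in which case non-host is correct. But the phage might also multiply for several hours before capsule-deficient or otherwise resistant Klebsiella fill the space overnight. Alternatively, slow adsorption or a small burst might allow real replication without visible plaques before the lawn stops growing. A vigorous phage would usually still show plaques at higher dilutions, so the risk falls mainly on weaker productive infections. By morning these different histories can look alike, and photographs and repeat days would preserve the same ambiguity. A clear zone without plaques also has no category at present.

I am fairly sure that the scoring risks recording some true hosts as non-hosts, though I cannot say how many. I would keep the workflow with one change: enter any zone without individual plaques as unresolved until it has had a progeny test. Students would infect that isolate in broth at low multiplicity and titre samples on the propagation strain at the start and after a few hours, alongside a cell-free phage control. A clear rise above input would establish a host, while no rise would mean no replication detected under these conditions.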